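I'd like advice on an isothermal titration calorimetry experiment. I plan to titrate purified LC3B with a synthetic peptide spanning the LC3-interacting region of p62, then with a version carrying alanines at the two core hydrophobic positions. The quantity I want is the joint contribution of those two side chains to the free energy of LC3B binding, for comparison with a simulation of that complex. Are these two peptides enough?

Yes. An added deletion and all six ATG8 paralogs are needed when a mutant must stand for loss of binding to the whole family, because two alanines can weaken LC3B binding while sparing other paralogs. Your quantity concerns two side chains and LC3B, which is exactly what your design measures. Match buffers and temperature, measure concentrations carefully, subtract dilution heats and replicate. Calculate ΔΔG = RT ln(Kd of mutant / Kd of wild type), reporting a lower bound if the mutant binds too weakly to fit. Go ahead with the two peptides.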